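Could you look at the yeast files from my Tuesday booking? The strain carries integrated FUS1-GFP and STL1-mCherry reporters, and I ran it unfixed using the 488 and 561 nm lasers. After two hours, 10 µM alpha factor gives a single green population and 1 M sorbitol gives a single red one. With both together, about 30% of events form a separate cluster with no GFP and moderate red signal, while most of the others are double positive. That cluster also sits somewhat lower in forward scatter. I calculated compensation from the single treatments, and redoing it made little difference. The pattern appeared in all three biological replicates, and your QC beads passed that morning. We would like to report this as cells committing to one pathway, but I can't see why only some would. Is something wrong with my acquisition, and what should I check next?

Your acquisition is probably fine, and the extra cluster is most likely dead or dying cells. Together, 1 M sorbitol and high-dose alpha factor can kill a fraction this large, even though cells tolerate each alone. I haven't seen the files, but lower forward scatter, no GFP and moderate red fit well, because dead yeast shrink, stop making GFP and can give spurious red fluorescence, so they seem to have chosen one pathway. Passing beads and unchanged results after recompensation argue against an instrument problem, and death from the combined treatment would reproduce across replicates too.

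I would hold off on reporting commitment and check these in order:

- In your existing files, compare the cluster with the sorbitol-only cells and plot red against any unused channels. Real mCherry should be fairly specific to its detector, whereas autofluorescence tends to rise in several. Also plot against time to exclude a fluidics disturbance.
- Repeat untreated, single and combined treatments with a viability dye, using heat-killed cells as a positive control. SYTOX Blue at about 1 µM works if a violet laser is available, or use a far-red dead-cell stain with a red laser. Avoid propidium iodide because it overlaps mCherry. Stain in buffer with matching sorbitol so you don't add a hypo-osmotic shock.
- Give the reporter-free parent strain the same combined treatment. If the red cluster still appears, that signal cannot be STL1-mCherry, which makes this the most decisive control.
- Look at the sample under a microscope, with 0.01% methylene blue if you have no suitable fluorescent dye. Dead cells will stain and often look shrunken or granular.

If the cluster is dead, exclude it using the viability dye and report its frequency separately. Your remaining double positives would then indicate that surviving cells activate both pathways. For future runs, switch to 0.5 to 0.75 M KCl, which activates Hog1 with much less death alongside pheromone. The reason is unclear and strains may differ, so keep the dye in. If you need sorbitol, lower doses, such as 0.5 M and less pheromone, may reduce the loss.

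If the cluster excludes the dye and depends on the reporter, sample out to four hours, since strongly stressed cells may simply induce GFP late. Commitment becomes credible if those cells stay red-only and form colonies after sorting.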